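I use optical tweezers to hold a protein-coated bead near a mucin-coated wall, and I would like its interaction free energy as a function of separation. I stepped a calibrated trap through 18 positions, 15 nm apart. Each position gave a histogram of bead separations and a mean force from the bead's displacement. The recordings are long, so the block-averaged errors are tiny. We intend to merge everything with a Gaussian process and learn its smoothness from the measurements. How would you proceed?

Those tiny errors are what catch my attention. Your trap positions act as umbrella windows, and long recordings reduce sampling error without reducing kernel mismatch. If you fix the noise at those errors, the length scale can collapse as the curve bends to meet every point. Step 3 therefore matters most.

1. Convert each histogram to −kT ln p minus the trap potential. Express the mean forces as free energy gradients, and stack both kinds of data in y.
2. Form the joint covariance K from w² exp[−(x−x′)²/(2ℓ²)], differentiating once for value–gradient entries and once in each argument for gradient pairs.
3. Write C = K + blockdiag(σf²I, σd²I), with a little jitter. Leave both noises unknown, σf for every histogram value and σd for every gradient.
4. Give ln ℓ, ln w, ln σf and ln σd broad normal priors scaled to your spacing, energies and forces. Permit noise far above the block errors.
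5. Eliminate each histogram's arbitrary offset using P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H indicates each value's trap position and is zero for gradients.
6. Run the No-U-Turn sampler on ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors. Begin with four dispersed chains, 500 warmup steps and 1,000 draws, requiring R̂ below 1.01 and effective sample sizes above 200.
7. Average the profiles across draws. For uncertainty, add the covariance of the conditional means to the mean conditional covariance.

Afterward, look for multiple modes or ℓ far below 15 nm. The inferred noise will probably exceed your block errors. The approach rests on limited simulation experience, so compare it with weighted histograms where coverage is good, and confirm that dropping positions or shortening recordings widens the bands. Those bands may still be too narrow, and with sparse positions a zero prior mean pulls barriers down.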